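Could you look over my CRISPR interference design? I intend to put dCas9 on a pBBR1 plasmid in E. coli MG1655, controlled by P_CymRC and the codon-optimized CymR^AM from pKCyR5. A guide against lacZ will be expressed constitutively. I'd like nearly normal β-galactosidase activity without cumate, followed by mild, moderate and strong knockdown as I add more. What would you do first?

Your guide is always present, so any dCas9 leaking from CymR^AM can silence lacZ before induction. That repressor's S110G and A171V substitutions increase leak and together compress the dose range, which lowering the cumate cannot repair.

Revert both positions to Ser110 and Ala171 while retaining P_CymRC and the codon-optimized gene. The circuit becomes more gradual, and tighter than the evolved or canonical versions. Some leak persists, so measure uninduced β-galactosidase against a dCas9-free control. Then choose your three knockdown levels from a 2.5 to 200 µM series with matched ethanol.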